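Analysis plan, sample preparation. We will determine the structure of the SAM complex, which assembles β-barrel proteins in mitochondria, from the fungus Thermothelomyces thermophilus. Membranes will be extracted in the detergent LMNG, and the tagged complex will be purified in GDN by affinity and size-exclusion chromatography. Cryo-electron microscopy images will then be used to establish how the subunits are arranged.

This particular complex forms artificial dimers when purified in detergent with ordinary buffers, so a routine preparation could give us the structure of an artificial pair. Early addition of arginine shifts T. thermophilus SAM toward single complexes. We will therefore include 200 mM arginine in the extraction, affinity wash and elution buffers, checking pH after adding it, and omit it for size exclusion. Because some dimers can remain, we will assess the concentrated sample by blue-native PAGE, which separates intact complexes by size. Imaging will begin once intact single complexes dominate.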